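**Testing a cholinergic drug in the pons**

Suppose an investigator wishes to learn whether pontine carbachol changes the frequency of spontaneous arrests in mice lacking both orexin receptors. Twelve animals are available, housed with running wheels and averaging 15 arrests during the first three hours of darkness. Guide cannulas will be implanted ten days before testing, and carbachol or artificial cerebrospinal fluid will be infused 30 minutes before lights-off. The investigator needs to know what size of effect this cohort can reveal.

Plan on a vehicle rate near 5% of the preoperative rate, here 0.75 arrests per session, and examine 2% and 10% as well. Unlike intraperitoneal injection, pontine cannulation followed by infusion can almost extinguish the behavior, even with wheels available. A conventional allowance of one half therefore greatly overstates the experiment's sensitivity.

The required crossover size is approximately n = 7.85 × [1/m + 1/(Rm)] / (ln R)², where m denotes vehicle arrests per mouse over all sessions and R the rate ratio, at 80% power and two-sided 5% significance. With one session per treatment, twelve mice can at best detect about a tripling. A halving would require 66, so a null result would say little about suppression.

The 5% value is provisional, being drawn from sparse evidence. Verify it with pilot recordings before implantation, after recovery without infusion, and after vehicle, and use these in a negative binomial simulation.

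Randomize treatment order within animals and space sessions four or five days apart. Judge carbachol against vehicle, presenting the preoperative rate beside both.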